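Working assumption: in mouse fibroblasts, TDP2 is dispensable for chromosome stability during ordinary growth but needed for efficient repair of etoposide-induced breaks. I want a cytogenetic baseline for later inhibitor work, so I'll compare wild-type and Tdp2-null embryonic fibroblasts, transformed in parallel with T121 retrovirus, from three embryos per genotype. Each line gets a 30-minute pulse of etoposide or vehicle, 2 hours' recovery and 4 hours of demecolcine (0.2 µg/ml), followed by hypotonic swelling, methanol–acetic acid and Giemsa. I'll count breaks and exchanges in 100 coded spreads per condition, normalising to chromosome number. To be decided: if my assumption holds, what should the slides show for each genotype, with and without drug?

Let's start with the lesion. Etoposide traps topoisomerase II on DNA, and TDP2 removes the remaining peptide so that the ends can be joined directly. Without it, we expect breaks to persist or undergo nuclease processing, giving more opportunities for misjoining.

Could T121 create the difference? It inactivates the Rb family and can add replication stress and ploidy changes. But both genotypes receive it in parallel, and we normalise to chromosome number. An artefact would have to track genotype across three embryos each and appear only with etoposide, which is unlikely. Our vehicle slides will reveal any background damage.

Could the harvest hide the difference? Etoposide also delays mitotic entry, so we lose the most damaged cells, perhaps especially the nulls. That could narrow the gap, but with six hours after washout, erasing it would probably take a dose that visibly depletes mitoses. We can choose the dose using the mitotic index.

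As for the remaining steps, dilute vehicle is matched, demecolcine shortens chromosomes, and swelling and fixation can scatter a few. Giemsa shows pale gaps, which we score separately. None should manufacture genotype-specific breaks or exchanges.

So, if the assumption holds, we should see similarly low aberration counts in both genotypes with vehicle, an increase in wild type with etoposide, and a clearly larger increase in the nulls. Because we collect cells exposed mainly in late S or G2, the damage should be mostly chromatid breaks and exchanges, including radials. That gives us a suitable baseline for inhibitor work.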